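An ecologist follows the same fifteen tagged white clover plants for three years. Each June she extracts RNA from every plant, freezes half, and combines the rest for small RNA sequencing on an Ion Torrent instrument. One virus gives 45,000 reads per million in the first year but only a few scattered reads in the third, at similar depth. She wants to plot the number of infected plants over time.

1. Only small RNAs were counted each June. What controls their yield?

Both virus abundance and host silencing do, and either can change between years.

2. Must one infected plant contribute at least 45,000/15 = 3,000 reads per million in year three?

No. One year's yield cannot calibrate another's. All fifteen could be infected despite a nearly empty library.

3. How should she obtain her counts?

She should run controlled RT-PCR on every year's pool, including the third, then test the frozen individual extracts wherever a pool amplifies. Until then, each year's count is undetermined.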